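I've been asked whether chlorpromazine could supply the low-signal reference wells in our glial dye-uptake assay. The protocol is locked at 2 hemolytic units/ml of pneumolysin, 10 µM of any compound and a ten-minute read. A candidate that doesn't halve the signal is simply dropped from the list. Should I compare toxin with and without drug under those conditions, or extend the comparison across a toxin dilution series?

I'd be putting two membrane-active agents on the same cells. Stresses that are bearable separately can injure together, and injury might supply signal that conceals a real block. Chlorpromazine does inhibit uptake at low pneumolysin doses, yet adds cytotoxicity and stops inhibiting at higher ones. That could well happen in my wells.

To mislead me, though, it needs me to turn an unchanged signal into a claim about the endocytic route. I'm only asking whether this drug gives a low reading under fixed conditions. If it doesn't, it is useless as our reference, whether injury or pathway independence is responsible. Success at a lower toxin dose wouldn't rescue it, because the protocol can't move.

I'll run the simple comparison, and keep chlorpromazine on the list if it halves the signal.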